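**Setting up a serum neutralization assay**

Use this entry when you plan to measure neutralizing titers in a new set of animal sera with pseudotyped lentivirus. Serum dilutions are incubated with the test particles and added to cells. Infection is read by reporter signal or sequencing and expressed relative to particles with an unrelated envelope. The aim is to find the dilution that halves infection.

1. **Pick a candidate control by species.** Begin with VSV-G for mice, since it is easier to produce, and RdPro for ferrets. According to reports, sera from influenza-infected ferrets inhibit VSV-G particles and spare RdPro, whereas sera from protein-vaccinated mice inhibit neither. RdPro's superiority is not settled, so test VSV-G first if it is your only stock.
2. **Prepare two or three sera by your assay protocol.** Heating and receptor-destroying enzyme cannot be assumed to remove inhibition.
3. **Titrate them against the control in duplicate on one plate.** Start at the highest planned concentration and include no-serum wells. This step matters most, because normalizing to an inhibited control makes sera look weaker than they are.
4. **Try the other envelope if infectivity declines.** If both decline, reject both and assess viability, since the cells may be suffering.
5. **Adopt a control that holds its no-serum level throughout.** For sequencing, aim for about 1% of the viral DNA recovered without serum. Use it until the serum species, source or treatment changes, then return to step 1.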